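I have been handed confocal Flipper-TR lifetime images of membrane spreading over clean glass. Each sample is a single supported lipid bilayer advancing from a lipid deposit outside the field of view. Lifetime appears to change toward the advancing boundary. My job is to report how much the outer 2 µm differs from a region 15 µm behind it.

I will subtract the inner region's mean lifetime from that of the outer band, keeping the whole band. With cells or vesicles stuck to glass, I would distrust those pixels, because the outline probably mixes adhered membrane with free membrane that reads higher. A single supported bilayer has no upper surface curving into focus, so the plain difference answers the question. I will use identical regions across samples and report nanoseconds. Translating that into tension needs a calibration for this lipid mixture, since the sign can reverse in model membranes.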